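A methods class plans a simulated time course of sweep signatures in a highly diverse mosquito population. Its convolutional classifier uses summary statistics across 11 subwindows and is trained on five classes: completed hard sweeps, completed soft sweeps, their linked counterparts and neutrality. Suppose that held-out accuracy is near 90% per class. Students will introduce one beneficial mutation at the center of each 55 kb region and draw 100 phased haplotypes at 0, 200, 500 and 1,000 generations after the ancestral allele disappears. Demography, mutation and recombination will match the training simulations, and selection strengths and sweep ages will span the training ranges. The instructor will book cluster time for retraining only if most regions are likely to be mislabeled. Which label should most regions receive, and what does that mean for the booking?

We should first pin down what the students are simulating. One beneficial mutation enters on one chromosome, and sampling starts only once the ancestral allele has gone. That is a completed hard sweep, so we need to ask whether anything would make the classifier usually call it something else.

Could high diversity make it soft? Large mosquito populations favour soft sweeps because beneficial alleles can arise repeatedly or already exist on several backgrounds. Here we introduce a single copy, so it has one origin. Recombination can move it onto other backgrounds as it rises, but that also happens in the hard sweeps used for training. Abundant background variation should, if anything, make the central loss of diversity easier to see.

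Might we get a linked label, or be fooled by the soft-looking shoulders of a hard sweep? Each subwindow covers 55/11 = 5 kb, and our selected site lies in the middle one. Linked classes describe sweeps centred in other subwindows, and the network sees the whole spatial pattern, shoulders included. An incomplete sweep could also confuse it, though results on that differ between labs, but even our generation-zero sample comes after fixation.

Age is the most tempting objection. As mutation and recombination erode the dominant haplotype, an older hard sweep can look soft or neutral to a classifier trained only on fresh ones. However, our ages and selection strengths span the training ranges, and demography, mutation and recombination match. The held-out accuracy therefore already reflects sweeps like ours, including the older and weaker ones.

Could that average hide a poor corner? It could, so we shouldn't promise exactly 90% at every time point. But the figure is per class, so it applies to hard sweeps themselves, and we are sampling across the ranges rather than concentrating on their hardest extreme. Nothing stated would turn roughly one error in ten into a majority.

We should expect most regions to be labelled completed hard sweeps, at an overall rate broadly near the held-out accuracy, perhaps with more mistakes among the oldest and weakest. We can be highly confident about that majority, so the instructor should not book cluster time for retraining.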